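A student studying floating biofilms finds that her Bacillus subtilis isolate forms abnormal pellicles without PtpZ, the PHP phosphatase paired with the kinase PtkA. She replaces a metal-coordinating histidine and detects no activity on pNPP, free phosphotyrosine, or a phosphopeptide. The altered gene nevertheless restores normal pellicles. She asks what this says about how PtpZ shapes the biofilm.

Question 1: Do three negative assays plus rescue establish a structural role?

Answer: No. All three use artificial substrates, so they can share the same blind spot. Such a mutant may still dephosphorylate its partner about as fully as wild type in an endpoint assay. How often this happens is unknown, so she must check hers.

Question 2: Which measurement should come next?

Answer: She should incubate phosphorylated PtkA with her variant and, separately, with an alanine mutant of the motif III catalytic arginine, the preferred candidate. She needs a long incubation under conditions where wild type works, plus EDTA and no-enzyme controls. After immunoblotting, she divides phosphotyrosine by total PtkA, then divides by the same ratio without enzyme. Only a value near one indicates inactivity.

Question 3: When does complementation answer her question?

Answer: It does so once the mutant is inactive on PtkA, folded, and normally abundant. Restored pellicles with PtkA still hyperphosphorylated then support a noncatalytic function. Persistently abnormal pellicles, when wild type rescues, suggest that catalysis is needed.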